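An electrophysiologist would naturally assume that a light-driven pump giving no current in frog egg cells is inactive. Yet a tag joined directly to its end can silence a working pump, possibly by hindering its action or its delivery to the surface. The negative result may belong only to that construct.

A yeast biologist may likewise trust a fluorescent spindle motor because the cells grow and produce spores. Nevertheless, the tag can impair the motor enough to distort the first meiotic division, as direct comparison with untagged cells reveals.

Both have changed a protein's behaviour by making it visible, and neither can tell from its glow.

**Worked case**

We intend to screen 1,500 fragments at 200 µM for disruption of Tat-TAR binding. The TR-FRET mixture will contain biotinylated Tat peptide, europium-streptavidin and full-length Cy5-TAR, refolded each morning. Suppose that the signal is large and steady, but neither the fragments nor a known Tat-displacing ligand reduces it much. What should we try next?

These negatives would all depend on a single labelling arrangement, and attachments can make contacts as well as break them. Streptavidin occupies the position of the fused tags, the steady signal reassures like normal yeast growth, and active fragments risk dismissal like the silent pump. Here, though, the fault is surplus nonspecific signal, possibly from clustering. And while rearranging a construct can rescue the pump, transferring biotin to the RNA does not restore specificity.

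Replace the detection system and shorten the RNA, accepting less light in return for a displaceable signal. Combine N-terminally FLAG-tagged peptide with a 31-nucleotide 5′-Cy5 hairpin, near 50 nM each, and 2.5 nM europium anti-FLAG. Check that deleting the bulge or replacing the peptide's arginines drives the signal toward background. A tenfold excess of unlabelled wild-type competitor should remove roughly two-thirds, while mutant competitors should do little. Only then optimise concentrations, titrating antibody separately because excess lowers the signal, and rescreen the fragments.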